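How can a perfectly specific antibody miss an enzyme deficit? In progranulin-related dementia, the brain loses mature glucocerebrosidase while accumulating an incompletely processed version. An antibody recognising both reports little change. Any measure that lumps unlike things together can conceal what is happening to one of them.

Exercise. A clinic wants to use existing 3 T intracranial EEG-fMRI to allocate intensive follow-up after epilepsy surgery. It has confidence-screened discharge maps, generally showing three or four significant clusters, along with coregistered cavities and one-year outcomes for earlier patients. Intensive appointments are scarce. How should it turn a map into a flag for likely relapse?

Solution. The tempting flag, "strongest peak spared", resembles the undiscriminating antibody. It picks up two kinds of patient, those with all activation left behind and those with some removed. Removing a weaker cluster is often followed by a good outcome, perhaps because nearby electrodes made an important region look minor. The flag would thus lose reliability and divert appointments from those most at risk.

No new measurement is needed here, since the maps already distinguish the groups. Flag patients in whom no significant cluster was resected. Mark as indeterminate those with only a weaker cluster removed, or with the main cluster partly removed and its spared peak within 2 cm. Schedule these on clinical grounds, as you would patients whose peak was removed. Because the pattern has not held in every lab, check each category against the earlier patients' outcomes before adopting the flag.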